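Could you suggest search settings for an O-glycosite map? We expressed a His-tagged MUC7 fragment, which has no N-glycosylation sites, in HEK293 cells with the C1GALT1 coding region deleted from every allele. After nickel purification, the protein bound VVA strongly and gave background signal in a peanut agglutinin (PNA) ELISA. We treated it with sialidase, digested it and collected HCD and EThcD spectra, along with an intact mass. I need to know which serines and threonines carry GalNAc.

The usual Tn search suits this sample. I would plan differently for a COSMC knockout, which loses a chaperone but keeps the core 1 synthase gene. Such cells can leave a little Gal-GalNAc that mass spectrometry detects despite a negative PNA ELISA. Findings differ among labs, so anyone using those cells should check by including Hex1HexNAc1 (+365.1322 Da). Your deletion removes the synthase itself, leaving no enzyme that could fold without help. That is the right host when core 1 must be absent.

Set HexNAc (+203.0794 Da) as a variable modification on serine and threonine, and allow enough copies to fill every candidate residue in a peptide. Your sialidase treatment means you can omit sialylated forms. Use HCD to support peptide identification and EThcD to place each GalNAc, marking a position as ambiguous wherever the fragments cannot distinguish neighboring residues.

For routine product verification, confirm that the intact glycoforms match the protein plus whole numbers of HexNAc residues. Then report your Tn site map.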